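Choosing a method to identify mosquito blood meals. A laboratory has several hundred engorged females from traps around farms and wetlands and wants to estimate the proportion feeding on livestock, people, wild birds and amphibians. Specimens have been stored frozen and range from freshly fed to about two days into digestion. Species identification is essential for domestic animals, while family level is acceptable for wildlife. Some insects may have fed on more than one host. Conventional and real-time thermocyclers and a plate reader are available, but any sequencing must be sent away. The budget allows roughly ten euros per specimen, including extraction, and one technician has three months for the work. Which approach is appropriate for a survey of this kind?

The best fit is PCR of a short vertebrate mitochondrial fragment followed by outsourced Sanger sequencing. It identifies domestic animals to species and wildlife to at least family, without requiring a list of hosts in advance.

Score each female's stage of digestion, remove the abdomen with clean tools and extract it with an inexpensive column kit or Chelex. Amplify about 200 to 400 bp of COI, cytochrome b or 16S with primers designed to exclude mosquito DNA, checking that they cover amphibians. The COI primers of Reeves and colleagues were developed for this purpose. Use 1 to 2 µl of extract in 20 µl for 35 to 40 cycles, sequence in one direction and search BOLD or GenBank, accepting about 98% identity for species. Extraction, PCR and one read should cost around €6 to €8, leaving a little for repeats.

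Success falls after roughly 30 to 36 hours of digestion, so retry failures with a target under 200 bp. Double peaks suggest mixed meals, which can be tested with specific PCRs for humans and local livestock. Sanger sequencing misses minor components, so the mixed feeding rate will be a minimum.

Outsourced metabarcoding of tagged amplicons is better if mixed meals are a main objective, and can fit this budget if analysis support is available and turnaround is short. Host specific multiplex PCR is a cheaper first screen if most meals prove to be from a few livestock species. ELISA is inexpensive, but available antisera cover wildlife too poorly for this survey.

Allow two weeks to pilot known bloods and about 30 specimens, six for the main batch and the remainder for repeats and analysis. Include extraction blanks throughout, because handling contamination inflates human feeding estimates. Report proportions by mosquito species and habitat, alongside the number unidentified, since trap position strongly influences which hosts appear.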